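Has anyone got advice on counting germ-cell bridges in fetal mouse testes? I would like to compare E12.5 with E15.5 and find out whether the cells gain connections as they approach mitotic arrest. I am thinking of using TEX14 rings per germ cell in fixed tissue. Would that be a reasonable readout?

**Best answer:** First find out whether TEX14 labels a similar share of rings at your two ages. In fetal C57BL/6 ovaries it does not. Coverage of RacGAP rings goes from around half at E12.5 to around 90% at E14.5, creating a rise that is absent from RacGAP counts. Testes may behave differently.

Triple-stain a few testes from each age for RacGAP, TEX14 and VASA. Process wild-type E12.5 and E14.5 ovaries alongside them with the same settings. If those controls stray far from the values above, sort out staining and staging before continuing.

Collect stacks at 0.5 µm spacing. In three slices 10 µm apart, count germ cells and, separately for each marker, the rings between them. Treat partial labeling uniformly, then work out what fraction of RacGAP rings have TEX14.

Rings lacking it could be either young bridges or short-lived division remnants called midbodies, so neither count alone demonstrates altered connectivity. Use TEX14 for ring numbers if both fractions are high and alike. If they are low or unequal, publish both counts per germ cell.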